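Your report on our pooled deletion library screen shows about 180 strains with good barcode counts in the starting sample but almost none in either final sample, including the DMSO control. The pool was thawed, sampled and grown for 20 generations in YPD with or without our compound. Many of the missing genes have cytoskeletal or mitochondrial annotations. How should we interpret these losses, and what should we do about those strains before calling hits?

These are most likely slow growers outcompeted regardless of your compound, since they also vanished in DMSO. A strain growing at 70% of the pool's rate falls about 64-fold over 20 generations, and mitochondrial and cytoskeletal deletions are often that sick. Poor recovery from thawing could contribute, because dead cells still yield barcodes. Comparing the list with published YPD fitness data should help separate these.

Call hits from compound versus DMSO, first excluding strains below roughly 30 to 50 control reads. Report those as not assessable, since they could still be sensitive, and remove them from the background for enrichment tests. Check for any that persist only with compound, which could indicate rescue.

To recover them, repeat with a sample at five generations, or test them individually against their own DMSO controls, especially if you suspect a mitochondrial or cytoskeletal target.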